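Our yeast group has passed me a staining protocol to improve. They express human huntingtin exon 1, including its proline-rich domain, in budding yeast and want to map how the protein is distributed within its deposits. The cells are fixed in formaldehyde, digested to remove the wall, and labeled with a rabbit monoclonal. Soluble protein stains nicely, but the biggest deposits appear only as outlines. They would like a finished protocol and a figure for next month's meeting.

Most people would start with more detergent, a longer incubation or antigen retrieval, hoping to drive the antibody inward. That assumes entry is the obstacle. Yet a huntingtin inclusion outlined by one clone can be filled by another under identical conditions. Retrieval might also change both access and epitope exposure, so even a solid spot afterward would not explain the original outline.

I will therefore hold the preparation constant and vary the epitope.

1. I will get the rabbit clone's binding site from its documentation. Outlines plus good soluble staining would be typical of the exon-1 C-terminus or the mixed region separating the proline repeats.
2. I will obtain a few mouse clones directed at the proline repeats themselves. Their performance varies with the material and the glutamine tract, so a single blank result would settle little.
3. I will apply each alongside the rabbit antibody, without retrieval, and detect them with species-specific secondaries. Empty-vector yeast will reveal any binding to native proline-rich proteins.
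4. I will collect central confocal sections and compare the two colors along a line across each deposit large enough to resolve.
5. I will list deposits found by either antibody and note whether each reagent rings them, fills them or leaves them unlabeled.

Mouse signal inside a rabbit outline would show that an antibody can reach the interior. The protocol would then keep both reagents, and the legend would describe a difference in epitope availability. If I get only outlines, restricted entry is still a candidate, along with hidden or missing epitopes, and I could not call the deposits hollow.

I must also tell the group that the figure will not be a concentration map. Repeat antibodies favor aggregated protein, probably because neighboring sites engage both arms, so strong staining establishes neither more protein nor a special fold.

My expectations come from mostly descriptive imaging of HEK293 cells and one mouse model. Yeast may differ, and this paired stain is how I will check.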